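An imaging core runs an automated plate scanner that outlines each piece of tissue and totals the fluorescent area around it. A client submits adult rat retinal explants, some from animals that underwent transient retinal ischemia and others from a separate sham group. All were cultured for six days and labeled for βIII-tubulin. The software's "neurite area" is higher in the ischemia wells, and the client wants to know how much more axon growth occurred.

**1. Does the readout establish extra axon growth?**

No. Ischemia makes more Müller cells and astrocytes leave the tissue, and some express βIII-tubulin. The scanner adds them to its total even if axon growth is unchanged.

**2. What should the core measure instead?**

It should co-stain for the glial marker GFAP, rescan, and count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a contour 200 µm outside each explant, with group identities hidden.

**3. Could the software simply erase GFAP-positive pixels?**

That would also erase axons traveling along glia. Overlaps need confocal sections.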